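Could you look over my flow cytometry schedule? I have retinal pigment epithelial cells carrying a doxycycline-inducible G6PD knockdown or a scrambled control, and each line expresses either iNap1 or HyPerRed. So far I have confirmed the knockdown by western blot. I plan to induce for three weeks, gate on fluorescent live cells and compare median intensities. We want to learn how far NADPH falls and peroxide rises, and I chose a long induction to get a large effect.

First establish that both sensors still respond in every line at every time you intend to compare. Prolonged redox disruption may extinguish them beyond the fading seen in controls. Your gate would then discard the affected cells, while an ungated median could suggest that peroxide had fallen. Evidence for such loss is qualitative, comes from fly neurons and leaves the cause unproven, so let a pilot set your schedule.

1. Sample around days 5, 10, 15 and 21. Include sensorless cells for background and, if channels allow, coexpress a redox-insensitive reference fluorophore. Examine all live single cells before gating on fluorescence.

2. Compare the sensors. Stress should lower iNap1 excited at 405 nm and raise HyPerRed. Suspect failure if both decline.

3. Challenge permeabilized aliquots at each harvest. For iNap1, start with 100 µM cumene hydroperoxide followed by 40 µM NADPH. For HyPerRed, start with 600 µM peroxide followed by 10 mM pyruvate. Adjust the doses for your cells and confirm that they retain the sensor. Compare only days when all lines are detectable and responsive. Report dark samples as unmeasurable, with counts per line, because ratios near background mean nothing.

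4. Check saturation, since iNap1 binds NADPH tightly enough to hide depletion. With R as sensor divided by reference, calculate (Rbaseline − Rmin)/(Rmax − Rmin) from the challenge extremes. Values near one suggest saturation. Check pH separately.

5. Reserve cultures now for fixation on day 21. Stain for 4-hydroxynonenal and normalize to a reference stain that the knockdown leaves unchanged. This provides a late measure of lipid damage even if both sensors fail, although it measures neither NADPH nor peroxide.

6. If the cells deteriorate, test whether ascorbate and α-tocopherol rescue them at doses that the controls tolerate.

Keep your three-week sensor comparison if every line passes these checks.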